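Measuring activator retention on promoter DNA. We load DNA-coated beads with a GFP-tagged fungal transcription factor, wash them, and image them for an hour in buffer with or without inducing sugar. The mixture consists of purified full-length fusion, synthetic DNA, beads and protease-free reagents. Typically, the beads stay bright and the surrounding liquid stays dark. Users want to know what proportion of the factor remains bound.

1. Consider whether the factor could be digested. In cells, GFP can survive its partner and keep nuclei bright, which calls for a time-matched Western blot. This mixture contains intact fusion and no proteases, so fluorescence can stand for the factor.
2. Collect unsaturated images at fixed settings, so that intensities are comparable.
3. Subtract the signal from beads lacking DNA and correct for bleaching, to remove background and imaging losses.
4. Divide each corrected intensity by its starting value, and report this as the proportion still bound.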